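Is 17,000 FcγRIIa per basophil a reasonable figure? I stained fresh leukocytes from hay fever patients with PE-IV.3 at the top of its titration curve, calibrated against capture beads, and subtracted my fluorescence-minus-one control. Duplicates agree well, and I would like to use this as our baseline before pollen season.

Your signal can come from two receptors, because saturating IV.3 also binds FcγRIIb, which basophils carry in roughly tenfold excess. That could easily double the count, and background subtraction cannot correct it.

Repeat with unlabeled aglycosylated 2B6 (N297Q) in every measurement tube, at 10 µg/mL for about 15 minutes on ice. Then add IV.3 without washing. A validated Fc block is fine, but cannot replace 2B6.

Findings vary between labs, so compare blocked and unblocked aliquots. B cells should drop to near background while monocytes barely change.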